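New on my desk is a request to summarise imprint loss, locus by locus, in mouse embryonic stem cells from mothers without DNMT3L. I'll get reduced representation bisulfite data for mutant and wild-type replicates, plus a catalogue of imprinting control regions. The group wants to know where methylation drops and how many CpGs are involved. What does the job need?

I need to look around each catalogued interval before scoring it. At some imprinted loci in these cells, about half to nearly all hypomethylated CpGs lie in the gaps or flanks, so a plain intersection makes real loss look slight or badly covered. I'll test CpGs genome-wide first, then plot both genotypes across each locus. Wherever adjoining hits drop from roughly 50% to very low methylation, I'll merge or extend the intervals to take them in. The group will get counts from those revised intervals, with every coordinate change listed.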